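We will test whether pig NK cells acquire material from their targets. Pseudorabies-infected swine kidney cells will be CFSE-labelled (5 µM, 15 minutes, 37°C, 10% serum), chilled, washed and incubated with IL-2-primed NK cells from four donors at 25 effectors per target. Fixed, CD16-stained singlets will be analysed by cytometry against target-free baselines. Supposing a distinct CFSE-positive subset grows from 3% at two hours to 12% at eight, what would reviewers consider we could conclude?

CFSE enters cells as a membrane-permeant diacetate. Esterases remove the acetates, and the succinimidyl ester attaches the dye covalently to proteins. Unreacted ester hydrolyses or is consumed by amines, including those in serum, and washing removes the external dye.

Could lysed targets nevertheless release enough free dye to stain NK cells? That would require it to remain permeant or reactive, whereas what escapes hours later is mainly labelled protein and charged, hydrolysed dye that enters intact cells poorly. It would also be diluted into the medium and shared among 25 effectors per target. Any such staining should shift the whole population slightly, so it does not plausibly explain a distinct subset that quadruples. Singlet and CD16 gating largely excludes intact targets and conjugates, while the target-free samples establish background.

Reviewers should accept that a subset of pig NK cells progressively acquires target-derived material, reaching about 12% by eight hours, provided the donors agree. That answers the question posed. A further claim about internalisation, or a particular uptake route, would need imaging.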